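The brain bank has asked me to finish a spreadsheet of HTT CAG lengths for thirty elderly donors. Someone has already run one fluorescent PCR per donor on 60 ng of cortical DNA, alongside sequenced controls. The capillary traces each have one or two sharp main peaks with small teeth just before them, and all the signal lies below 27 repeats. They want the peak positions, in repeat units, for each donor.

Aged brain and single reactions make me pause. With tracts beyond about a hundred repeats, minor expanded peaks can differ from one PCR to the next, possibly because few long templates amplify, and I would replicate every donor.

Here everything is below 27 repeats. These are short inherited alleles that amplify readily, each supplied by thousands of essentially identical copies, and the little teeth are stutter. The existing reactions are enough. I will call the main peaks, convert their sizes using the sequenced controls, and fill in the spreadsheet.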